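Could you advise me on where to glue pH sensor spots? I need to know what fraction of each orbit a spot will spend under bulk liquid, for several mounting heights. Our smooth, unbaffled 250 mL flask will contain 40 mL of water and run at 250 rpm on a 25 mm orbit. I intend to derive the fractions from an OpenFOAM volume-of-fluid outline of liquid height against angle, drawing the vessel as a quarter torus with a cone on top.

Fix the wall before calculating any fractions. In OpenFOAM at your conditions, the kink where that quarter torus meets the cone lowers the crest and tail, by up to about 15 mm, and creates a false shoulder. Spots that really get submerged could appear to stay clear.

Make the junction tangent, which removes the shoulder and most of the height error. With maximum inner radius R, corner radius r and cone angle α from vertical, extend the arc through 90° + α. Start the cone at height r(1 + sin α) and radius R − r(1 − cos α). Then take each fraction as the share of angles where the outline exceeds the spot's height.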